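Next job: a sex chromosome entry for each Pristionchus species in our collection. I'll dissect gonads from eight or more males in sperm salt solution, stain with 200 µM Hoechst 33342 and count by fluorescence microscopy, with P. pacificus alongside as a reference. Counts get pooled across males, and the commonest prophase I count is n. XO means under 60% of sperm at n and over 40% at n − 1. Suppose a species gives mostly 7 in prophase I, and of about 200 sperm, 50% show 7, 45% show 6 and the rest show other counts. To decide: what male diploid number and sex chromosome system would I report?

If this entry turned out wrong while P. pacificus looked perfect, where would I have slipped? The reference checks staining and resolution, but it can't tell me what each stained body represents in another species.

My first suspect is the seven prophase bodies. Seven bivalents, including an XY pair, would give 14 chromosomes, but then essentially all sperm should show seven. Five bivalents plus an unpaired X and Y that segregate apart would give sperm with six. Six bivalents plus a lone X gives seven and six in equal numbers, as observed.

Could overlapping chromosomes have manufactured the sixes? That would require losing exactly one body in nearly half the sperm while rarely losing two. With only 5% in all other classes, and seven resolvable in prophase, I find that unlikely, although a species-specific close association isn't strictly excluded.

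Could the 40% cutoff have misled me? A true XO species should give about 50% at n − 1, and sampling error with 200 sperm is roughly 3.5 percentage points. Heavier miscounting could push another species below the threshold, but it would cause a missed XO call. Here both criteria are met, with 50% below 60% and 45% above 40%, and the split fits 1:1 well.

I would report a male diploid number of 2n = 13 and an XO system, comprising six autosome pairs and one X. Here n = 7, and the XX sex is inferred to have 14 chromosomes.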